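Two vials marked antimycin A can raise the same stress marker in heart-derived cells, yet one halts division and the other scarcely touches it. Nobody knows what distinguishes such lots of this respiration inhibitor, and returning to the same vial merely returns the same answer.

Virus stocks have private histories too. At equal infectious doses, a passaged stock can grow worse in airway cultures than one made from cloned DNA, though the gap closes at a lower dose. Uncounted defective particles are probably responsible.

The mechanisms need not be related for the pattern to hold: doses equal in the notebook can be unequal in the dish.

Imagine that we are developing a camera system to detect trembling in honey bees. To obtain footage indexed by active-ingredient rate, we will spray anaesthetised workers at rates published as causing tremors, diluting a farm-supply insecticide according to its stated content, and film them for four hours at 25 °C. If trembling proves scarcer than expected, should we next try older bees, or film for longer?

Either change would keep the same supply and the same faith in its description. When a batch departs from its specification, the departure survives every adjustment made downstream. The pack stands where the vial and the virus stock stood, with trembling as the readout. If it is weak, we could wrongly blame hardy bees or a poor camera, and file every clip under too high a rate.

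That is only a suspicion for this pack, but commercial pesticides do differ from their labels enough to distort such tests. Whereas the cell biologist must compare lots to chase an unknown, we know what to measure. Send three portions for validated chromatography against a certified standard, and remake the sprays from the result. Analyse each stirred solution, and check the deposit before, during and after spraying. Index the footage by measured concentration times measured deposit, and alter the bees or the filming only once that rate matches the intended one.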